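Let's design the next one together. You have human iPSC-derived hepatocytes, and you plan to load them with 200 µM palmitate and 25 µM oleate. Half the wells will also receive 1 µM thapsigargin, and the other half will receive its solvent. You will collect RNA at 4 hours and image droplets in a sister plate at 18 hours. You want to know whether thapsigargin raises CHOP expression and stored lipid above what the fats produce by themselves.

Now, is that too much palmitate? Think about when the dose causes trouble. It does so when you ask TUDCA to bring lipid down. In these cells, that rescue shows at 0–50 µM palmitate and vanishes at 200 µM, so someone testing only the top dose would overlook it.

But look at our two groups. One has fats plus thapsigargin, and the other has fats plus solvent. Nobody is adding a chaperone, and neither answer depends on a rescue. We are asking what the stressor adds, and at this load the fats alone give only about half of the full lipid signal, which leaves plenty to see.

So match the albumin and solvent between groups, and replicate across differentiations. Normalize CHOP to stable reference genes and express it relative to the fatty-acid-only wells. For the images, calculate lipid per cell, check the nuclear counts, and take the difference between the groups. One high load with its matched control answers both questions, so run the experiment as designed.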